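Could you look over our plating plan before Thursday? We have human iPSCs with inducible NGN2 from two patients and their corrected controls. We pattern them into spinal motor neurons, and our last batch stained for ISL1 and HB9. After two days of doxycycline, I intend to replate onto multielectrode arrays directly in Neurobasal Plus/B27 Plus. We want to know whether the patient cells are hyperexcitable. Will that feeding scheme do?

Most people would start with Plus from the day of plating, and here that is right. It causes trouble when the goal is forebrain neurons, because newly induced NGN2 cells become more posterior in it. Those cultures need their patterning completed before doxycycline, then a week after replating in Neurobasal with retinoid-free B27.

You are making spinal motor neurons, already a posterior fate, so that wait is unnecessary. Plate directly into Plus on Thursday, replace half every four to five days during maintenance, and compare patient and corrected cells at matched ages.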